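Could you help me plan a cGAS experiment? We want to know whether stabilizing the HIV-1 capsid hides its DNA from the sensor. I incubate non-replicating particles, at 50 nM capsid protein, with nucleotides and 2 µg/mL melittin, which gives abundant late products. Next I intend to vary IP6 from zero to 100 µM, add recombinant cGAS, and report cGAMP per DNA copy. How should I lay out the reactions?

Your comparison needs IP6 to control capsid stability, so establish that before spending any cGAS. At your particle input, melittin below roughly 2.5 µg/mL can allow late DNA synthesis without added IP6. Remaining envelope may support the cores, and you could wrongly conclude that stabilization has little effect on sensing. The cutoff is tentative and the explanation unproven, so test your own stock.

1. Keeping input and buffer fixed, pair zero and 40 µM IP6 at 1, 2.5, 5, 10 and 20 µg/mL melittin. Include controls without melittin and without dNTPs.
2. After 16 hours at 37°C, quantify early and late DNA.
3. Calculate late copies with IP6 divided by late copies without. A denominator at the no-dNTP background makes this a lower bound.
4. Select a dose on the ratio's high plateau that preserves strong supplemented synthesis. Your first candidate is 10 µg/mL.
5. Test cGAS on naked DNA with and without that dose, since melittin can inhibit this stage, particularly above about 25 µg/mL.

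Then run your IP6 series at the selected dose, measuring DNA and cGAMP from matched reactions.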